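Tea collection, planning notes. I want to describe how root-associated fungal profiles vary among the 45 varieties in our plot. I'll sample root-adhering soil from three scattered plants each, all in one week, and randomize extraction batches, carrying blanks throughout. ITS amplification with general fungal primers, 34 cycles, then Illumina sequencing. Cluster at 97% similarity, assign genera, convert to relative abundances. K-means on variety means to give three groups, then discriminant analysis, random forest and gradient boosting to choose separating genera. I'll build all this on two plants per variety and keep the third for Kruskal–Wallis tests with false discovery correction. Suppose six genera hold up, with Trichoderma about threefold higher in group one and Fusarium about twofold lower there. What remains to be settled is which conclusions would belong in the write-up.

ITS reads give proportions, shaped by primer matching, ribosomal copy number and 34 cycles of amplification, and one genus can lose share simply because another gains. Could that produce these differences?

Amplification bias favours much the same taxa in every sample. With one protocol and randomized batches, it distorts comparisons between genera far more than comparisons of one genus between groups. A change in the total contributed by other fungi would move Trichoderma and Fusarium in the same direction, yet their ratio differs roughly sixfold. Either fold change could look different per gram of soil, but my aim is to describe profiles, and proportions answer that question.

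The write-up can therefore say that root-associated fungal composition varies among varieties in this plot during the sampled week. Six genera distinguish the groups, with Trichoderma about threefold higher and Fusarium about twofold lower in relative abundance in group one. The third plants played no part in clustering or genus selection, so their corrected tests show that the differences recur in separate plants of the same varieties. Scattered sampling makes a local soil patch an unlikely explanation.

I'll list the varieties in each group and give effect sizes and adjusted P values from the held-out plants, describing the three groups as a chosen summary of the variation. Suppression of Fusarium by Trichoderma belongs in the discussion as a hypothesis.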